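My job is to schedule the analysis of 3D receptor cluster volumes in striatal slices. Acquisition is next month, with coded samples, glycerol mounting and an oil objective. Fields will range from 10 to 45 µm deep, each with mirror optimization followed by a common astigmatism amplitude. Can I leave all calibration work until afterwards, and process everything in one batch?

Observer bias would be the usual worry, but the samples are coded. The harder issue is postponing calibration when the instrument's sensitivity may vary from field to field. Uncorrected aberration at depth can flatten the response of image shape to height, and rescaling a weak response enlarges its noise too.

Here, higher-order spherical aberration will reduce the slope of wx − wy against z. With the coverslip curve, my deep clusters would be compressed axially. With new curves, I'd fix the scale but keep poorer precision, which would still bias their volumes.

So some of this work belongs before acquisition. I'll book time to record a coverslip reference and simulate spots down to 45 µm, retaining the orders that the mirror misses. From those I'll tabulate the increasing astigmatism needed to hold the curve constant. Each field will get its own amplitude after correction. If a deep stage-step test agrees, allowing for focal shift, I can batch the analysis with one curve.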